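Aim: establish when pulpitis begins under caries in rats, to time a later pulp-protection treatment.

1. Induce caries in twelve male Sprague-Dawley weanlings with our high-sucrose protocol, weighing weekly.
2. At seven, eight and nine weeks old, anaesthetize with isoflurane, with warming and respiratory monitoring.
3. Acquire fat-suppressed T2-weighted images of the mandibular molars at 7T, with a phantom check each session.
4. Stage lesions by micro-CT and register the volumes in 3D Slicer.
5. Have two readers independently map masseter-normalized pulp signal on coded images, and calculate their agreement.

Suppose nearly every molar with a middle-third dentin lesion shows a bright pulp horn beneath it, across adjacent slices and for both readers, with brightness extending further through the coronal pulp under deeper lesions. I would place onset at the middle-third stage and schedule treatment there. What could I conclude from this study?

Bright T2 signal indicates mobile water, which could reflect inflammatory oedema but is also abundant in healthy young pulp. Scanner drift is covered by the phantom, fat is suppressed, and agreement across readers and adjacent slices makes random noise unlikely. Those checks establish that the brightness is reproducible without identifying its cause.

The main difficulty is the reference. Pulp in young rats is loose, vascular and highly hydrated, so it should outshine masseter even without disease. Normalizing to muscle corrects overall gain but leaves that tissue difference intact. The stated result includes no sound molars or shallower lesions, so it does not show that the same horns would otherwise be darker. Dentin deposition also reshapes the horns between seven and nine weeks, making earlier scans an imperfect baseline.

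The wider brightness beneath deeper lesions is more suggestive, but it has a competing explanation. Sound dentin gives almost no signal, whereas demineralized dentin and cavities hold water. A rat pulp horn is only roughly a voxel or a few across, so replacing its dark surroundings with wet tissue could make it look brighter and larger as decay advances. Micro-CT registration locates the boundary but cannot separate signals within a voxel. Both readers would faithfully record the same effect.

Even true oedema would not date onset. Bacterial products travel along dentinal tubules and can provoke cellular inflammation before MRI detects it, and weekly imaging may skip a brief early stage.

The study would therefore support only an association between lesion depth and the extent of bright signal. There is a substantial risk that middle-third scheduling would mistime treatment, although that stage could prove correct. Two additions are warranted before fixing it: image the same horns in age-matched, caries-free molars, and examine histology in a subset spanning sound, outer-third, middle-third and deeper stages. Treatment should then be timed to the earliest stage showing inflammation beyond that in sound teeth.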